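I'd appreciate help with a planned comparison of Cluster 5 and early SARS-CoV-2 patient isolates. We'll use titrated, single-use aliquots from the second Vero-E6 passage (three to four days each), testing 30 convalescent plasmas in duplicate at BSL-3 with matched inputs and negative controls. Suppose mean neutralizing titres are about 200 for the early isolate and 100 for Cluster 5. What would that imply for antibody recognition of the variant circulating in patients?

Live-virus neutralization relies on the cultured stock presenting the same antibody targets as the virus in patients. SARS-CoV-2 gives some reason to question this, because Vero-E6 cells lack appreciable TMPRSS2 and favour endosomal entry. Variants with an altered spike furin cleavage site can consequently gain ground during passage.

To create a twofold difference, however, an adapted form would have to make up a large share of one stock and appreciably change its antibody sensitivity. After two short passages, such forms are usually a minority, with takeover more typical of further passage. The cleavage site also lies outside the main neutralizing epitopes in the receptor-binding and N-terminal domains, and both isolates have had the same culture history. Adaptation is therefore an unlikely explanation. Routine sequencing of the stocks would confirm their identity, but there is no reason to redesign the comparison.

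The assay also relies on Vero-E6 entry being a fair test of antibody activity. These cells can underrepresent some antibodies that act outside the receptor-binding site, which affects absolute titres. Most neutralization by convalescent plasma is directed at the receptor-binding domain, though, and a comparison using the same plasmas, cells and input should cancel much of this effect. Cluster 5 carries Y453F in that domain, so losing part of a polyclonal response while retaining the rest is plausible.

Titres of 200 and 100 would imply that the variant in patients is modestly less susceptible to antibodies from earlier infection, needing about twice the plasma concentration for the same neutralization. Although that is only one twofold dilution step, a consistent paired shift across 30 plasmas is meaningful. Substantial cross-neutralization remains, with the loss mattering most for people whose titres are already low. The result would not indicate wholesale escape or a halving of clinical protection.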